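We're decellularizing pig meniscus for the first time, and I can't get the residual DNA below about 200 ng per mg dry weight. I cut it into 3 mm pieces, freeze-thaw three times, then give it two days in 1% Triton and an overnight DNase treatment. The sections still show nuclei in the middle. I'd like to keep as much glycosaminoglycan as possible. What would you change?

Nuclei in the middle point to poor penetration, so I'd cut thinner before using harsher chemistry. Triton alone is also weak in meniscus, and long soaks leach glycosaminoglycan (GAG).

1. Slice partly frozen tissue to 0.5 to 1 mm, or cryomill it if it's destined for a hydrogel. Keep the freeze-thaws, using hypotonic 10 mM Tris, pH 8.
2. Cut the Triton to 24 hours at 4 °C with good agitation, then rinse well. Milled tissue needs only a few hours.
3. Check the DNase conditions. Try 50 to 100 U/mL in Tris, pH 7.5, with 5 mM magnesium chloride and 1 mM calcium chloride, and no leftover EDTA. Give it two fresh four-hour rounds at 37 °C with gentle rocking.
4. Wash in several changes of cold PBS overnight, since digested DNA still has to diffuse out.

Run a few 3 mm pieces alongside and check central sections with DAPI. If only the thin slices clear, thickness was the problem. If nuclei persist in both, test your DNase on purified DNA. If it's active, replace the Triton with 0.1% SDS for 6 to 24 hours, accepting some GAG loss, and wash thoroughly because SDS inactivates DNase. Avoid trypsin, which strips GAG.

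Aim for under 50 ng/mg, and measure GAG against untreated tissue from the same zone, since the inner meniscus is much richer in it.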